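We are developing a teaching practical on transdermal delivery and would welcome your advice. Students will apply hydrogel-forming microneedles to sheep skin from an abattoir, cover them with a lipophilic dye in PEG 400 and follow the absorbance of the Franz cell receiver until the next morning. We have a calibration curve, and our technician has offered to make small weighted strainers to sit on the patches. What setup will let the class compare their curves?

Dye readings like these depend on the needles staying in the skin, because tissue water swells the hydrogel and PEG 400 hardly does. Beneath unsecured strainers, some patches may pop out unswollen, giving those students flat lines. Have your technician cut rigid steel grids and 0.5 mm spacer rings instead. Students should insert each patch inside a ring, which provides clearance for swelling, place the grid above it, clamp the cell together and finally add dye. Those dimensions are unproven for sheep skin, so rehearse overnight and check that the needles swell and remain buried.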